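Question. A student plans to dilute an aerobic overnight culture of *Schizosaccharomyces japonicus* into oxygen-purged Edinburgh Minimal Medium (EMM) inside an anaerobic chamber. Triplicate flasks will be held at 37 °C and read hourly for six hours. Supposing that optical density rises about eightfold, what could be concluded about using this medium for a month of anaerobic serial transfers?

Model answer. A brief observation made just after a change of environment is being used to predict lasting behaviour. Living things bring supplies with them, so their early performance partly reflects where they came from. Replication does not help, because every replicate has the same history.

These cells bring sterols and unsaturated fatty acids made in air, and an eightfold rise is only about three doublings. Even the obligate aerobe *S. pombe* divides a few times after transfer. The result would thus show initial growth only, and the student might commit to a series that dies out within a few transfers.

Nor can the literature close the gap. *S. japonicus* can sustain roughly aerobic rates in anaerobic EMM at 37 °C without added sterols, but findings in EMM differ across laboratories. Neither temperature nor anything else has been shown to explain this.

The student should grow an anaerobic EMM preculture to the end of exponential phase, inoculate fresh flasks from it, and only then measure lag, doubling time and plateau. Anaerobic yeast extract with supplements (YES) provides the positive control, alongside aerobic flasks of both media, and anaerobic *S. pombe* should stop growing. Continued growth in EMM would then support the plan. If *S. japonicus* fails only in anaerobic EMM, the transfers should use YES or the tested buffered, supplemented yeast nitrogen base medium.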